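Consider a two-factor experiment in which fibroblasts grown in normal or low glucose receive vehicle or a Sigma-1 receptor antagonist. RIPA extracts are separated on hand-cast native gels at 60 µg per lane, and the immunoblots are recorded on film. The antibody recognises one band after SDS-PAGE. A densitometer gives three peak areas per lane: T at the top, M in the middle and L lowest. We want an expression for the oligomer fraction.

Each peak records antibody bound to receptor plus antibody bound to anything else. SDS-PAGE tests the second contribution only for denatured proteins, so it may still be large on a native blot. A knockout lane measures it directly.

Suppose T persists in the knockout while M and L vanish. Receptor signal is then S = M + L, and the oligomer fraction is

f = M/(M + L).

Counting both upper peaks instead gives

g = (M + T)/(S + T) = f + (1 − f)T/(S + T).

The estimate is therefore inflated, and at constant S and T, every treatment difference is multiplied by S/(S + T). Background as strong as the receptor signal halves the difference.

So treat T as probably non-specific and use f. The premise has been examined in few conditions, so check it with knockout and wild-type lanes at 25 and 60 µg. Lighter loading should reduce T, though that alone is inconclusive. Finally, confirm that antagonist transfers signal from L to M, as expected for protomers becoming oligomers. The resulting fraction describes extracted receptor only.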